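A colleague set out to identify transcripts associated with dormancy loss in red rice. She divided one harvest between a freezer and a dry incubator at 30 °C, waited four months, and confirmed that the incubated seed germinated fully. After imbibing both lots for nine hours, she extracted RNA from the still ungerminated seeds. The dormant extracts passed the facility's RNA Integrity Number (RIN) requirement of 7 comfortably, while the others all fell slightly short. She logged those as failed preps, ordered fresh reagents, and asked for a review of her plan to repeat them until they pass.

She should keep those extracts, because their lower scores probably come from the treatment. A few months of warm, dry afterripening can take about two units off RIN without reducing germination. The gap can persist through hours of warm imbibition or days of cold imbibition. Repeating one group until it passes is likely to waste seed, and it puts the groups in different extraction batches. A better plan has six steps.

First, she should set a separate expectation for each lot by subtracting about two from the dormant RIN, so that 8 to 9 predicts 6 to 7. The evidence for that figure is narrow, and her existing extracts can serve as the pilot for her own material.

Second, she should ask the facility to accept scores near 6 and to prepare both groups with a single library method suited to partly degraded RNA.

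Third, any further extractions should include both lots side by side. A consistent deficit in fully germinable seed, with sound dormant controls, supports a treatment effect. Troubleshooting is warranted if the controls deteriorate, the replicates vary widely, or scores sink well below 6.

Fourth, she should also incubate both lots for about a week at a temperature too low for germination. RIN and dormancy are confounded, so a simple statistical correction could discard the differences she wants. A second afterripened group with similarly low RIN helps her judge whether poor integrity alone produces the expression pattern.

Fifth, she should examine how many genes are expressed, which transcripts are most abundant, and how the samples cluster. Similar gene numbers and leading transcripts, with only one afterripened group standing far apart, would argue against degradation as the driver, although particular transcripts might still be affected.

Finally, she should interpret any increase in respiration and fermentation genes carefully, since it could reflect recovery from storage rather than release from dormancy.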